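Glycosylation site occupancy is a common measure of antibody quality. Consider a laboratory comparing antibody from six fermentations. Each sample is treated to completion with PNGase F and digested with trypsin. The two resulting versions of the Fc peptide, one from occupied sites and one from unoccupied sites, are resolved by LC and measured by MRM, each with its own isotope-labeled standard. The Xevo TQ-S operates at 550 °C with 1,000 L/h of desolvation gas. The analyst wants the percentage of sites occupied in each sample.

A hurried assessment might reject these occupancies as too low, on the grounds that a hot source damages glycans. That would mean repeating a sound measurement.

The concern applies when peptides enter the electrospray with their glycans attached. Sugars, especially sialic acid, can then be shed during spraying and drying, making large glycoforms appear as smaller ones. A cone ramp may show nothing, and desolvation temperature, gas flow and capillary voltage must be optimized jointly against a fragmentation readout.

Here, PNGase F removed the glycans before injection. In doing so, it converted each occupied asparagine to aspartate, adding about 0.984 Da. Occupancy is therefore recorded in the peptide itself, and neither analyte has any sugar to lose. Conventional peptide quantification applies.

1. Keep the heat and gas at values that give a stable spray at the LC flow in use. Tune cone voltage and collision energy for signal.
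2. Identify each peptide by coelution with its labeled standard. Maintain their chromatographic separation, because their isotope envelopes overlap.
3. Prepare a calibration curve for each peptide, plotting the ratio of analyte area to standard area against the known amount.
4. Read from these curves the amount O of the formerly occupied peptide and the amount U of the unoccupied peptide.
5. Process a control without PNGase F. Any aspartate form found there reflects background deamidation, so subtract that amount from O and add it to U.
6. Calculate percentage occupancy as 100 × O/(O + U), and confirm that replicates and quality controls meet the usual acceptance limits.

The six fermentations can then be compared directly, using the source conditions already in place.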